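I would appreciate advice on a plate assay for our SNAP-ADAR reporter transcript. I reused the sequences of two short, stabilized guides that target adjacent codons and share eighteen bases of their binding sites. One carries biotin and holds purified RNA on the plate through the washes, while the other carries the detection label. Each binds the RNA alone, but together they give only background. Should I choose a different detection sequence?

Move the detection probe to an accessible region outside the capture site. Overlap need not force a redesign when short guides direct SNAP-ADAR editing in cells, because each apparently departs once its lasting change is made. Your assay, though, needs both strands to remain attached throughout washing. Any RNA held on the plate already has the shared bases occupied, so ordinary competition explains the missing signal. Keep the capture strand, order the new probe, and check it against an RNA dilution series and a blank without RNA.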